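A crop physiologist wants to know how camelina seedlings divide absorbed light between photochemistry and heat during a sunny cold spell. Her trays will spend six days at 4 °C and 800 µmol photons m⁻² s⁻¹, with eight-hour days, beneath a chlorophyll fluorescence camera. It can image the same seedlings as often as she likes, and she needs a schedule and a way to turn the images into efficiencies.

Start with how the signal arises. Absorbed energy goes to fluorescence, basal heat loss, additional quenching or photochemistry, with rate constants f, d, n and p. Fluorescence in the light, F′, is proportional to f/(f + d + n + p). A saturating pulse briefly makes p zero, giving Fm′. Before dawn, taking n as zero, the corresponding readings are Fo and Fm. Taking ratios gives:

- Fv/Fm = (Fm − Fo)/Fm
- ΦPSII = p/(f + d + n + p) = (Fm′ − F′)/Fm′
- NPQ = n/(f + d) = Fm/Fm′ − 1

Every point therefore requires flooding the electron carriers, and a time series assumes that this leaves no lasting mark. Cold slows carbon fixation and repair, so damage could accumulate even though pulses add under 1% to daily light. In chilled Arabidopsis, measuring more often than hourly can cause substantial inhibition that resembles cold injury. That risk, ahead of the kinetics, should set the schedule.

1. Raise the light in stages, acclimate for a day, and record a warm baseline day before cooling.
2. Record Fo and Fm before each dawn. NPQ based on this Fm omits quenching that lasts overnight.
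3. Record F′ and Fm′ **every 60 minutes** in the light.
4. To split NPQ, follow with two minutes of darkness and another pulse, giving Fm″. Longer darkness may itself cause stress. What remains is slow NPQ = Fm/Fm″ − 1, which includes zeaxanthin-related quenching, chloroplast movement and photoinhibition. Subtraction gives fast NPQ = Fm/Fm′ − Fm/Fm″.
5. If comparing lines across runs, repeat reference lines in each, and distrust traits whose run variance outweighs genotype variance.

The evidence for the hourly limit is thin, its mechanism is unproven, and camelina may differ. Keep equally chilled and lit seedlings that are pulsed only before dawn. Compare Fv/Fm daily and ΦPSII once at the end, and lengthen the interval if the hourly group lags.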